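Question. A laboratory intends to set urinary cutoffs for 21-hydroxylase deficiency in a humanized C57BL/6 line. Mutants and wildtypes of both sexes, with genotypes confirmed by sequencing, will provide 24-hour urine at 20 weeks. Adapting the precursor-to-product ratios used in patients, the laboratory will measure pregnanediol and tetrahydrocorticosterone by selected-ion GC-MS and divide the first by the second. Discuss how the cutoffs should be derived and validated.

Model answer. Misclassified reference animals are the usual threat to a cutoff, but sequencing removes that concern. More important is that both terms of the ratio were chosen by analogy with another species. An enzyme block determines what builds up, whereas downstream metabolism determines what is excreted. Sharing the block therefore does not guarantee sharing the marker.

The numerator assumes that surplus progesterone is simply reduced. Mice also hydroxylate it extensively, so pregnanediol, though not proven useless, may miss much of the excess. The denominator has a problem that could only be learned by measurement: tetrahydrocorticosterone is undetectable in males of either genotype. Male ratios would be undefined, and treating the absent product as evidence of disease would label healthy males deficient.

Cutoffs should instead rest on tetrahydroprogesterone carrying three additional hydroxyls, tentatively at positions 6, 11 and 16, which marks mutants of both sexes. Reduced tetrahydrocorticosterone is supporting evidence in females alone.

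The laboratory should locate the peak in full scans, comparing genotypes within each sex. The formula C21H34O5 predicts a methyloxime-trimethylsilyl derivative of mass 683, with fragments at m/z 652 and 562. Because tetrahydrocortisol has the same formula, the whole spectrum and retention index must be checked. Without an authentic standard, concentrations are semiquantitative. Separate male and female cutoffs should then be set, tested in independent genotyped mice, and checked for agreement with plasma progesterone.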